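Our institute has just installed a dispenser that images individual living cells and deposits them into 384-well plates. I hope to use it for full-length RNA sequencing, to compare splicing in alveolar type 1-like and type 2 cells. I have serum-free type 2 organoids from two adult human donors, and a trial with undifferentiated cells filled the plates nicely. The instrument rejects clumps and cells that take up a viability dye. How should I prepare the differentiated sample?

However gentle the dispenser, your cells must first leave the organoid intact. The conventional combination of LATS inhibition with Wnt activator and growth factor withdrawal can yield shrunken, vacuolated adult organoids that break into clumps and injured cells. You can induce AGER without withdrawing anything.

After about ten days of growth, put a LATS inhibitor into the complete expansion medium, CHIR99021 included. Try TRULI at 10 µM and continue for a week, with feeds two to three days apart.

On dispensing day, digest at 37°C in about 1 mL of TrypLE per well of a six-well plate. Triturate and examine every four minutes until cells are mostly single, allowing as long as thirty. Stop with 10 mL of cold wash medium and pellet at 400 × g for five minutes.

Classify cells by AGER expression, since both types will be present, and regard most type 1-like cells as transitional.

Evidence for better health is qualitative and comes from medium containing heregulin-1 instead of EGF. Optimise live AGER-positive singlet yield on surplus domes, and stain intact ones for AGER and SFTPC to check for selective loss.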